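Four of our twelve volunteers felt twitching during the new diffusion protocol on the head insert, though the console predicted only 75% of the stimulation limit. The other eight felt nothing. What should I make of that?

This is most likely ordinary peripheral nerve stimulation in your more sensitive volunteers. The limit is usually based on the average person's threshold, so about half would feel something at 100%. At 75% I'd expect one or two in twelve, so four is a little high, but too few to prove the prediction wrong.

I'd check these in order:

- Compare age, head size and position on the localizers between the groups. Younger people and those lying deeper tend to be more sensitive. If the four lay differently, standardize the padding and landmark.
- Ask whether the twitching came on particular volumes, which points to diffusion directions that combine axes unfavorably. Twitching throughout suggests the EPI readout.
- Confirm with the manufacturer that the console uses the insert's own stimulation parameters, and what 100% represents. On an asymmetric insert, nose or forehead twitching suggests the left-right axis, whose limit may be too high if set with older volunteers or shallower head positions. Coils differ, so check by running each axis alone.

The quickest test, if your ethics approval allows it, is to invite one or two of the four back and run b=0 alone, then the full protocol. If b=0 provokes it, lengthen the echo spacing by 10 to 15%. Otherwise, lengthen the diffusion ramps by about 30%, which usually costs only a millisecond or two of TE. Aim for a prediction near 60%.

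Mild twitching is harmless, but stop for pain, and log where it was felt. If it persists at the gentler settings, pause the protocol and ask for a gradient calibration check.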